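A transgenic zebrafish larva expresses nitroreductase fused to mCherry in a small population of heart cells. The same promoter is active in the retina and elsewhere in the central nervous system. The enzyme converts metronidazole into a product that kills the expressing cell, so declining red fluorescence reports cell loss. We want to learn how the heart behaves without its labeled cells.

Killing requires both enzyme and sufficient local drug. A bath supplies both organs, whereas caudal vein blood reaches the heart before dispersing. Thus injected concentration × injected volume / body volume can underestimate cardiac exposure, while nervous tissue, although permeable, may receive too little for ablation.

It follows that route can supply selectivity. Inject metronidazole or vehicle into the caudal vein during days 3 to 5. On day 6, calculate each organ's background-corrected loss as 1 − treated mean / vehicle mean. Expect cardiac loss with little retinal change, but verify both, because this first-pass explanation remains unmeasured.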